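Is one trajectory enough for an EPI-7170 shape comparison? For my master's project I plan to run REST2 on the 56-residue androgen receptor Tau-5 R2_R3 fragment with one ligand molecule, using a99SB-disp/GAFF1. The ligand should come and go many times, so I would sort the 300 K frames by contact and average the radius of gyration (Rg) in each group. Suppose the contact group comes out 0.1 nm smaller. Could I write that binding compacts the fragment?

No. In this system, unbound frames are about 0.1 nm more expanded than a separate ligand-free (apo) simulation, enough to explain your whole difference. Mean size also misses a real effect: with EPI-7170, the compact helical population can be about 20 percentage points higher in bound frames than in apo.

Add an apo run with the same protocol and similar length. Call a frame bound when any protein and ligand heavy atoms are within 6.0 Å, and compare bound, unbound and apo Rg with blocking errors. If the last two differ beyond error, report both, and try longer runs or independent repeats before claiming a size change.

Next calculate helicity, Sα = Σ(1 − x⁸)/(1 − x¹²), over six-residue windows, where x is the Cα RMSD from an ideal helix divided by 1.0 Å. Plot free energy against Rg and Sα. Start with Sα > 6.0 and Rg < 1.3 nm as the compact helical region, adjust it to your apo surface, and vary the Sα cutoff.

Expect little change in mean size against apo, and build your chapter around the bound-minus-apo compact helical population.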